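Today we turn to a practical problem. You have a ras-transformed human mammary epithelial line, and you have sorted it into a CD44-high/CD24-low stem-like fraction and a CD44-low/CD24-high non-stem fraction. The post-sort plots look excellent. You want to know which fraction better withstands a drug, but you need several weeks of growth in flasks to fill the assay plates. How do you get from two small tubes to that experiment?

Most of you would choose serum-free mammosphere medium to protect stemness. It does enrich stem-like cells in suspension, but largely by letting the others die. On ordinary plastic, stem-like cells in that medium produce epithelial CD44-low/CD24-high offspring within two weeks, while the sorted non-stem fraction perishes.

Instead, sort to above 99.5% purity and grow both fractions attached, with serum. Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can then last about a month.

Split each fraction according to its measured growth. Stain for CD44 and CD24 weekly and on assay day, gating against parental cells, and use spare cells to confirm that only the stem-like fraction forms spheres repeatedly.

The evidence is narrow, laboratories report mixed results, and serum itself is not proven to be the stabiliser. So give your own fractions 14 days in each candidate medium, and compare viability, markers and morphology before committing.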